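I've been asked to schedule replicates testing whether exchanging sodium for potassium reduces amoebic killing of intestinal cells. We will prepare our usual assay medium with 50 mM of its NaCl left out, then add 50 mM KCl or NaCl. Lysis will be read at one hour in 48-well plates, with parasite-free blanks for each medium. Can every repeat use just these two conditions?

Everything will be measured against one comparator, so I should ask whether it does anything itself. An active comparator can use up the range in which a treatment would show. On top of complete medium, 50 mM NaCl prevents most amoebic killing, leaving KCl little room to do better.

That requires surplus salt, though, and ours only replaces what was left out. The sodium condition is simply our usual medium, so it already is the untouched reference. Any difference measures the exchange that I was asked about.

I'll schedule the two conditions side by side on independent days, subtract their blanks, and analyse the paired differences.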